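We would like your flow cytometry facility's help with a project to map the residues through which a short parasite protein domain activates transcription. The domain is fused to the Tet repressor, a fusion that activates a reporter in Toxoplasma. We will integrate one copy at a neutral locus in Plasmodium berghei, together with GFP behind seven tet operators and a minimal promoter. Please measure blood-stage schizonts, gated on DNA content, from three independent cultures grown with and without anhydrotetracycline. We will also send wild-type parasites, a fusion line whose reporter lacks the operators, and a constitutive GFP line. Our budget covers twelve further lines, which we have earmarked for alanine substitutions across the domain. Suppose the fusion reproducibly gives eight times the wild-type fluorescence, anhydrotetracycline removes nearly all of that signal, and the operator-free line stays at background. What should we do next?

An eightfold signal that repeats across cultures is comfortably measurable, and gating on DNA content makes it unlikely that we are merely comparing different stages. Anhydrotetracycline could lower fluorescence by harming the parasites, but your constitutive GFP line will show that, and toxicity would not explain why the operator-free line is dark. Together, your results would persuade me that expression depends on the fusion occupying the operators.

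What they leave open is which part of the fusion does the work. The drug removes the whole protein from the DNA, and deleting the operators does the same, so neither separates your domain from the Tet repressor carrying it. We tend to assume that the repressor alone would be silent or would obstruct transcription. Yet up to seven dimers bound beside a minimal promoter could also displace nucleosomes that were keeping it quiet. In the very AT-rich Plasmodium genome, where transcription can begin at many loosely defined sites, simply opening that stretch might produce GFP. Activity in Toxoplasma makes your domain a good candidate, but it was measured in different chromatin with different partner proteins.

Suppose bound repressor accounts for most of the signal. You would see exactly the pattern you describe, including the drug response and the dark operator-free line. Your alanine mutants would then mostly stay bright, which you might read as redundancy within the domain. Any that dimmed because they destabilized the fusion would look like activation residues. You could spend all twelve lines, and the animals needed to make them, on a misleading map. Even a partial contribution matters, because wild-type fluorescence would be the wrong baseline for a dead domain.

I think genuine activation is more likely than not, but not by enough to stake the budget on it. Please use one line first for the Tet repressor alone, with the same locus, promoter and reporter, and confirm comparable protein levels. We will measure it beside the fusion, with and without drug. If the fusion is clearly brighter, spend the remaining eleven on substitutions.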